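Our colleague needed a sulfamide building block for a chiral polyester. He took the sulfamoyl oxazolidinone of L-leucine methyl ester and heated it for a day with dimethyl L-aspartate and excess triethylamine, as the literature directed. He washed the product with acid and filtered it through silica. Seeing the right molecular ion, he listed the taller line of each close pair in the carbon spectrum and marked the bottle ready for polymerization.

The omitted lines need explaining before this bottle is used. Pairs at the α, β and carbonyl carbons are what a second diastereomer would give, and neither his cleanup nor the molecular ion excludes one. Lengthy exposure to hot base probably inverts the α-centres, although that explanation is unproven and the observations behind it are few. He should integrate resolved NH or methoxy signals, confirming the assignment by adding a reference made from D-leucine ester.

For a replacement batch, he should keep heating and base in separate steps. One ester hydrochloride, about 2 M in acetonitrile, is heated without base with 3.3 equivalents of sulfuryl chloride at 60 °C for 24 hours, using a gas trap. Evaporation, stirring with ether, filtration and concentration give the sulfamoyl chloride. This is chilled in dichloromethane with 1.1 equivalents of the other hydrochloride. Triethylamine goes in last, with about 2.1 equivalents needed to neutralize all the acid. Half an hour at room temperature is followed by washing and chromatography. Approval should depend on the measured ratios before and after purification.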